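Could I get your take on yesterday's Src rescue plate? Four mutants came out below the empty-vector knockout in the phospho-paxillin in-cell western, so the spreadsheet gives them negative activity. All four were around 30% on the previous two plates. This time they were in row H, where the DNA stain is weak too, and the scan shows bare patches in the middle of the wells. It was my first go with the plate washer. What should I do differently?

The washer most likely stripped cells from row H, so exclude those wells and repeat the plate. Central bare patches and weak DNA staining fit a jet or pin hitting the monolayer. With so few cells left, background subtraction makes the ratios unreliable, and your earlier 30% remains the best estimate.

For the repeat, I'd change these:

- Use the slowest dispense setting, aimed at the wall, since a direct jet punches holes.
- Raise the aspiration pins and move them to the edge, leaving about 30 to 50 µL in a 96-well plate.
- Check that the plate sits flat and the manifold is level, with no bent or partly blocked pins serving row H.
- Fix in 4% formaldehyde for 20 minutes before any machine washing.

Try the settings on a spare plate of fixed cells, inspecting it before and after. Load it rotated 180 degrees: if the damage moves to row A, the washer is responsible. Patches present beforehand point to seeding, drying or manual pipetting instead. If cells still lift, coat with poly-D-lysine across the whole plate, rechecking your controls because adhesion affects phospho-paxillin, or simply return to hand washing.

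Scatter replicates across the inner wells next time, so one bad row can't take out a whole mutant.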